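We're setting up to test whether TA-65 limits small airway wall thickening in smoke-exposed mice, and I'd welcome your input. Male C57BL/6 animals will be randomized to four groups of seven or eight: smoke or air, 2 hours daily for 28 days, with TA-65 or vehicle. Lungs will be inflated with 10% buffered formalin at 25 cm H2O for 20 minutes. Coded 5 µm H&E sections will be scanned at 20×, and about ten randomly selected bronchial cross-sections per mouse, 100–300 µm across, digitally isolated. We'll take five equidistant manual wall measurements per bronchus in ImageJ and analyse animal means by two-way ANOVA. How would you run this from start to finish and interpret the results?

I start with what the ruler measures: the distance between two tissue boundaries, which responds to epithelium, muscle, matrix, oedema and inflammatory cells alike.

Could five manual points misrepresent an uneven wall? For one airway they could, but each mouse contributes about fifty measurements, cutting that sampling error several-fold. A false group difference would require placement to vary with treatment, which coded slides and equidistant points make unlikely.

I also wonder about geometry, since underinflated, obliquely cut or larger airways look thicker. Fixed-pressure inflation and random selection within one size range should keep those differences small between groups. If TA-65 did nothing, I would expect similar smoke-induced thickening with drug and vehicle.

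I would therefore run it as planned, keeping dosing, smoke delivery and time to necropsy matched. After inflation, I would tie off the trachea, immerse the lungs for about 24 hours and section consistent regions. I would select near-round profiles, measure perpendicularly between predefined boundaries from a random starting point, avoid shared vessel walls, and record basement membrane perimeter to confirm comparable airway sizes.

Using animal means, I would first check that smoke thickened the vehicle group's walls, then estimate the smoke-by-treatment interaction and its confidence interval. A smaller smoke effect with TA-65, with little change in air controls, would support protection. No smoke effect would leave the question untested, and a wide interval would be inconclusive. Protection at 28 days would mean less early thickening, while claims about fibrosis or telomerase would need collagen staining or activity assays.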